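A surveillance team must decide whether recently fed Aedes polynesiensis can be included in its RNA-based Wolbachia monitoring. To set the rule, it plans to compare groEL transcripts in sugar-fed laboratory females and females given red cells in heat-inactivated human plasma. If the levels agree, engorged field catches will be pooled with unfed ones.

Field mosquitoes drink unheated blood, so the relevant contrast is unheated minus sugar. That equals (heated − sugar) + (unheated − heated), and the plan measures only the first term. In Aedes albopictus at six hours, the second is positive, because heating human plasma removes the Wolbachia transcript rise. Whether complement loss or altered digestion is involved, that term needs measuring in Aedes polynesiensis, where it could also matter. Split one plasma batch, heat half, add identical red cells, and feed both meals and sugar to one cohort. Pool field catches only if the unheated-minus-sugar confidence interval excludes any shift that would affect monitoring.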